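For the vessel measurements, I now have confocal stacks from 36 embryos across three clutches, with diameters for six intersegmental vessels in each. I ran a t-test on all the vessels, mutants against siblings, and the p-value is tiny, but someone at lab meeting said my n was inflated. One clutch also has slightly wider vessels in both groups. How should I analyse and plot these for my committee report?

Your colleague is right. Six vessels from one embryo aren't independent, so your n is 36 embryos, rather than 216 vessels. Average the six diameters for each embryo, then run a two-way ANOVA with genotype and clutch as factors. In R, that is lm(mean_diameter ~ genotype + clutch). Including clutch accounts for the wider one by comparing mutants with their own siblings, so you needn't normalise or exclude it.

A mixed model on individual vessels, with embryo as a random effect and genotype and clutch as fixed effects, will give essentially the same answer. It's mainly useful if vessel numbers vary or you want to compare arteries with veins.

Plot one dot per embryo, with mutants and siblings side by side within each clutch, and add means and 95% confidence intervals. This shows whether the effect holds in all three clutches. If one drives it, say so and consider adding more. Individual vessels can go in faint grey behind.

Report the difference in micrometres with its confidence interval and p-value, and give the numbers of embryos per genotype, vessels per embryo and clutches in the legend. Expect a larger p-value, but a consistent difference across three clutches will be more convincing to your committee anyway.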